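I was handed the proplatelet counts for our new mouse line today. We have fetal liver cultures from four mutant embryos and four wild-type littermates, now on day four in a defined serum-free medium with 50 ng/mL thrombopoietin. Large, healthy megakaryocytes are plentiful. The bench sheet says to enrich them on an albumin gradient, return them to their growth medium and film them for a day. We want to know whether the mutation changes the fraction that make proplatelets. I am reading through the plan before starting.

Megakaryocytes put out proplatelets almost only while they are in G1. That matters when they have been matured in serum and are put back into it after enrichment, because serum seems to keep them cycling. In that case I would move them into serum-free DMEM straight off the gradient, which tends to raise the fraction extending within a day, even in marrow cultures given no hirudin.

Our growth medium, though, is already serum-free. Returning the cells to it exposes them to no serum, so I have nothing to withdraw. Changing to bare DMEM would strip out the defined supplements, and I have no grounds to expect that to help. I will follow the bench sheet.

1. I will warm fresh growth medium, using one batch and the same thrombopoietin concentration for both genotypes.
2. I will enrich each embryo's culture on its own albumin gradient and wash the large cells gently.
3. I will resuspend them promptly in the growth medium, plate them at matched densities and code the wells so that I score them blind.
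4. I will photograph the same fields every hour for 24 hours.
5. For each culture, I will divide the megakaryocytes bearing proplatelets by all megakaryocytes and multiply by 100.
6. I will record viability and raw counts, since a genotype that loses round cells would look falsely productive.
7. I will stain for tubulin to confirm that the beaded extensions are proplatelets, then compare genotypes with each embryo as one replicate.

If we ever start growing these cells in serum, I should revisit the plating medium. Labs have had mixed results with withdrawal, so I would check it by dividing at least three preparations between wells with and without serum. Today's cells go back into the medium they grew in.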